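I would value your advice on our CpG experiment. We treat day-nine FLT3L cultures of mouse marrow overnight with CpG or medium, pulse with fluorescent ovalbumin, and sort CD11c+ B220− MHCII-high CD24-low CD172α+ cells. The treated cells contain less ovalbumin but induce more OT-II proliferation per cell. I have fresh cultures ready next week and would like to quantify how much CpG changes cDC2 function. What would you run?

First separate changed function from changed composition. Untreated, your gate may be half CD115+ CX3CR1+ precursors, which load heavily with ovalbumin but are weak stimulators. CpG depletes them, which alone could produce both effects.

Next week, stain chilled cells for CD115, CX3CR1 and CD83 alongside your current markers. Collect the CD115− CX3CR1− cDC2s as immature CD83− and mature CD83+ fractions, keeping double-positive cells for comparison. Record all three frequencies in each condition, then compare uptake and priming within matching subsets at equal cell numbers. Differences that persist there support an effect on cDC2 function.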